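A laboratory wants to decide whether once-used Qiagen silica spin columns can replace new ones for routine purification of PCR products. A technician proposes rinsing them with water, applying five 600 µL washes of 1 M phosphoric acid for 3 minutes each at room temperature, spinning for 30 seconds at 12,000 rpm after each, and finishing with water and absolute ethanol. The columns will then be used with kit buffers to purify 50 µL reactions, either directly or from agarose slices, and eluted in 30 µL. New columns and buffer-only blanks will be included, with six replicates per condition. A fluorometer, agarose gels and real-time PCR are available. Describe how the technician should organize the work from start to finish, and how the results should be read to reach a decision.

Let's follow the DNA. We first load columns with a known amplicon A, elute, and regenerate them as proposed, keeping a few unwashed as positive controls. Leftover A can wash away, remain intact or fragment. Because it might emerge only during another purification, our blanks need the full bind, wash and elute cycle.

Next we split a pooled, unrelated amplicon B between new and regenerated columns, six each for direct and gel purification, with matching blanks. B can escape in the flow-through, stay bound or elute. Could acid damage reduce binding? Silica tolerates acid well, so fifteen minutes is unlikely to matter. Retained acid or ethanol could impair elution or PCR, so we rinse to near-neutral pH and spin dry.

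We then measure eluate volumes and fluorometric recovery against input, and check integrity on gels. Neither detects trace carryover, so we run short-target qPCR for A on samples and blanks, with standards, no-template controls and an inhibition spike.

We accept reuse if preset limits are met, such as recovery at least 90% of new columns, intact bands, a spike delay under half a cycle, and A at new-column background. Comparable performance is likely. If trace A persists, we keep new columns for sensitive reamplification.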